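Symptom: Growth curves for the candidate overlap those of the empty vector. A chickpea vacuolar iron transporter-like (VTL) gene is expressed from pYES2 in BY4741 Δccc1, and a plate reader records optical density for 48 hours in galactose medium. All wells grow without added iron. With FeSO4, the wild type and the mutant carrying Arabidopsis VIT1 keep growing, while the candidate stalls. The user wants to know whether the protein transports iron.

Action: Move the plasmid into DY150 Δccc1 before adjusting the reader or rebuilding the construct. A VTL that restores growth in DY150, a W303 derivative, can give no rescue in BY4741. Extra wells and fresh transformants share the same background, so they cannot reveal this. Nor does growth with VIT1 guarantee that weaker activity is detectable.

1. Obtain DY150 Δccc1 and its wild-type parent.
2. Put empty vector into both, and put VIT1 and the candidate separately into the mutant. Add a VTL known to complement if you have one.
3. Record growth in synthetic galactose medium lacking uracil, with and without FeSO4. Agar assays use 5 mM, so titrate for liquid culture until the controls separate.
4. Compare the candidate with the empty-vector mutant, since rescue may be partial.

If the curves still overlap, lower the iron and check protein accumulation and localisation.

The evidence for this strain effect is limited, and running both backgrounds together will show whether it affects your protein. Meanwhile, record: "It did not complement in BY4741, which is inconclusive because VTL rescue can depend on background."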